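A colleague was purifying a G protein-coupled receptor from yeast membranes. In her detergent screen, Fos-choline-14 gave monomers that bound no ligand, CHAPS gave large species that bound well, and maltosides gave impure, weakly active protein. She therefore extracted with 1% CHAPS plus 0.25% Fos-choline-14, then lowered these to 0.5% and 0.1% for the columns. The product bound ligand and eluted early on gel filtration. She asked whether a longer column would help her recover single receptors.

A longer column cannot recover monomers that the buffer never released. Pairing these detergents is sensible, but her four- to fivefold excess of CHAPS favors oligomers, probably incompletely dissolved lipid-protein complexes. **She should keep Fos-choline-14 at least equal to CHAPS by weight at every purification stage.** Just 0.1% CHAPS can preserve binding. It need not reach its critical micelle concentration of about 0.5%, because Fos-choline-14 provides the micelles.

I recommend repeating the preparation as follows.

1. Work throughout in 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM ligand, with cholesteryl hemisuccinate (CHS) at one tenth of the detergent weight.
2. Extract membranes at 2 mg/mL protein with 0.25% Fos-choline-14, 0.1% CHAPS (both w/v) and 1 mM PMSF for five minutes at room temperature. Centrifuge at 100,000 × g for 45 minutes.
3. Run the affinity and gel filtration columns in 0.1% of each detergent, and collect the monomer fractions.
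4. Check particle dimensions by negative-stain electron microscopy, since oligomers can also look uniform and bind ligand.
5. Dilute a sample into 0.1% CHAPS with 0.01% CHS for saturation binding, precipitating with gamma globulin and PEG before filtration. Multiply Bmax in pmol/mg by mass in kDa and divide by one million to obtain the apparent active fraction, which may be only a tenth.
6. If adjustment is needed, hold Fos-choline-14 fixed and find the lowest CHAPS concentration that preserves binding in the monomer fractions.
7. Compare affinities with those in mammalian membranes, and test G protein activation in nanodiscs.

These amounts come from one receptor, melatonin MT1, and it is unsettled whether the ratio or the absolute CHAPS concentration matters more. Her own titration should decide the final recipe.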